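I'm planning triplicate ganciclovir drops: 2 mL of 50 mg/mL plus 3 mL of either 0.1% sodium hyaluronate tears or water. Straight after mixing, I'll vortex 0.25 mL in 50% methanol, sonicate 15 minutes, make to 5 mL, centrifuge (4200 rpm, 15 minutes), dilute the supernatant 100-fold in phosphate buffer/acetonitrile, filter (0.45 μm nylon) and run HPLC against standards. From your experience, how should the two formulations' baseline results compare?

Both of your mixtures contain 100 mg in 5 mL, or 20 mg/mL. The extraction brings that to 1 mg/mL and the final dilution to 10 μg/mL, so any difference would have to come from something the tears contribute.

Hyaluronate could in principle carry drug into the pellet, a loss that neither the water formulation nor your standards would share. However, each aliquot contains 5 mg of ganciclovir and only 0.15 mg of polymer. Losing even 5% would require the polymer to hold more than its own weight of drug. Ganciclovir is small and neutral or anionic during extraction, with little attraction to a polyanion, and the twentyfold dilution removes any meaningful viscosity. I would dismiss trapping.

The tears may also contain buffer. Your stock is presumably the sodium salt at about pH 11, and lowering its pH far enough would precipitate the much less soluble neutral drug. But roughly 80 mM ganciclovir salt should outweigh a lightly buffered tear product, and you are sampling immediately. Any fine suspended material should redissolve at 1 mg/mL, so this matters more for storage than for baseline.

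Finally, adsorption to nylon would cancel between formulations, but not against unfiltered standards. At 10 μg/mL, a 5% error means losing 0.5 μg per millilitre filtered. Such a polar compound in buffer and acetonitrile should bind little, particularly if you discard the first portion of filtrate, and the tear ingredients are by then too dilute to alter that.

On these grounds, the two formulations should give essentially the same baseline, about 20 mg/mL, or close to 100% of nominal and within a few percent of each other. I would not expect systematically lower recovery from the hyaluronate drops.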